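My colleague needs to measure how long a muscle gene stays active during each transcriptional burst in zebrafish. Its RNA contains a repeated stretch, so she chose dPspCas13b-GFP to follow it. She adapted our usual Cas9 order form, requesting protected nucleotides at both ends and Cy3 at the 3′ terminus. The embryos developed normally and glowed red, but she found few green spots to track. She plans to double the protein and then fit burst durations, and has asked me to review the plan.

Redesign the guide first, with all added chemistry on the 5′ spacer end. PspCas13b guides carry their direct repeat at the 3′ end, and the protein must recognize it. Cy3 at that position can eliminate labeling, probably through altered folding or recognition, whereas Cy3 on the spacer end improves contrast over plain RNA. The red glow proves delivery alone. Fitting these movies would confuse missed detection with an inactive gene.

1. Order 5′-Cy3-spacer-repeat-3′-OH and state that the repeat must remain unmodified. Adding 2′-O-methyl phosphorothioate (MS) to the first three spacer nucleotides is optional, and MS alone suffices if she needs no dye. Should she switch to RfxCas13d, the spacer end becomes 3′.

2. Have it synthesized on an ordinary support, with Cy3 as the last phosphoramidite and mild deprotection. Coupling Cy3 NHS ester to a 5′ amino linker also works. Purify by HPLC.

3. Preassemble about 5.6 µM protein with 8.4 µM guide, and inject about 1 nL at the one-cell stage. If she includes a reporter plasmid as a positive control, use 50 ng/µL.

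4. Titrate for signal-to-noise. A third as much guide may be enough, while doubling dPspCas13b is likely to raise background.

5. Run unmodified and non-targeting guides alongside, and confirm the spots by single-molecule FISH.

6. Score nuclear puncta in the GFP channel. Exclude the larger nucleolar aggregates, and do not trust cytoplasmic Cy3 dots, which can be nonspecific.

7. Measure burst durations only after these checks pass, and try a spacer-modified guide before abandoning any ortholog.

The evidence against repeat-end modification is limited to Cy3 with this ortholog, so I cannot say that her protected nucleotides also did harm. Protection there is unnecessary through gastrulation, however. She can test the diagnosis by including her original guide in the pilot, and should check separately that labeling lasts to any later stage she needs.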